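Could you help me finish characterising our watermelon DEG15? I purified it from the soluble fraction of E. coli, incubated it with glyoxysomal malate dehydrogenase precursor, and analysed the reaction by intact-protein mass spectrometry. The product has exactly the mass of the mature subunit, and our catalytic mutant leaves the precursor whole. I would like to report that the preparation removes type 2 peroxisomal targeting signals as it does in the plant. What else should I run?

Book instrument time for thiolase and glyoxysomal citrate synthase precursors, because your claim depends on those two. The malate dehydrogenase junction is so vulnerable that an unrelated protease, or DEG15 working as a general protease, can give the same product. Better mass accuracy cannot separate identical products, and your mutant only identifies which enzyme made the cut.

Mix equal volumes of fresh enzyme and each cleared precursor. Incubate at 30°C for three hours and overnight, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Run buffer and mutant controls alongside.

Claim native processing only if both precursors give discrete products of mature mass that the controls lack. Weaker cleavage with chelators adds support. If only malate dehydrogenase is cut, report proteolytic activity and nothing more.

Soluble bacterial DEG15 may well fail, even with calcium and calmodulin. In that case, keep the standard and test your construct in a deg15 knockout plant. These reaction conditions are unvalidated, so try to obtain plant-derived DEG15 dimer to check that they permit cleavage of your substrates.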